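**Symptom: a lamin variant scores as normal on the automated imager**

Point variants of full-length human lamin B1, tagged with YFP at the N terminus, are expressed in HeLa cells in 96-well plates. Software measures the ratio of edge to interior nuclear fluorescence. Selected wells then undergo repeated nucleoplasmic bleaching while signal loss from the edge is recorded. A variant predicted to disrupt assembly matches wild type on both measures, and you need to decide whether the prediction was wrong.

**Possible cause:** Lamin B1 carries a farnesyl group that ties it to the nuclear membrane. This can keep the edge bright and slow to drain even if the variant assembles badly. The bleaching follow-up therefore cannot independently confirm the imaging score, and extra wells will repeat the same bias.

**Fix:** Lay out the plate with two forms of wild type and of every variant, one unchanged and one with a cysteine-to-serine substitution in the CaaX motif. Gate on similar expression and normalize each variant to the wild type of its own form, since blocking farnesylation itself lowers the edge ratio. Add a cytoplasmic mask so that protein outside the nucleus is counted. Read at 24 and 48 hours, then repeat the bleaching in equivalent compartments.

**Reading the outcome:** A difference that appears only without the lipid points to compensation by anchoring. Follow it up with purified protein. No difference in either form is more reassuring, though endogenous lamins can still obscure defects.

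**Confidence:** This explanation is extrapolated from limited fly data. The paired wells test it for your variant.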